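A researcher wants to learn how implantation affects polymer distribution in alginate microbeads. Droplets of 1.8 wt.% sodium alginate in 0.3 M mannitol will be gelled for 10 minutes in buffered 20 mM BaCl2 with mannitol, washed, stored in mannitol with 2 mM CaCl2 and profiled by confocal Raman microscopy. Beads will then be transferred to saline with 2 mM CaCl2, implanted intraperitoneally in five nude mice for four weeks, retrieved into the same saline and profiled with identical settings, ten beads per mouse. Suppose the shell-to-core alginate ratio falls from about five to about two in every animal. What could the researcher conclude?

The obvious reading is that four weeks in the peritoneum redistributed alginate from the dense shell towards a more uniform profile, consistently across animals.

However, the first profile was taken in mannitol, and the second after exposure to saline and body temperature. Gelling without sodium produces a steep gradient, which the low-salt storage solution preserves. Roughly 150 mM sodium screens the polymer's charges and competes with crosslinking ions, allowing swelling and chain rearrangement. Barium binds strongly and 2 mM calcium limits the loosening, but neither guarantees that the gradient survives. Saline could plausibly account for much of the fall, even before implantation. Agreement among five mice does not help, because every bead underwent the same transfer.

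The supported conclusion is therefore that the whole procedure flattened the profile, while the animal's contribution remains unknown. The researcher should profile beads from the same batch after saline transfer, and after four weeks in that saline at 37 °C, recording diameters too. Only change beyond those controls can be attributed to implantation.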